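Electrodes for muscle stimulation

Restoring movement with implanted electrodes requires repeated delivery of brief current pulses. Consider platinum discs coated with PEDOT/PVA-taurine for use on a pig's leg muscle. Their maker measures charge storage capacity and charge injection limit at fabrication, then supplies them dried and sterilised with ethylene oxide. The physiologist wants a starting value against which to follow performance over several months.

Storage capacity comes from slow voltage sweeps, whereas the injection limit comes from short pulses. Drying and ethylene oxide can leave the former apparently preserved while lowering the latter. The starting value must therefore come from sterilised, fully rehydrated discs.

In saline, increase a charge-balanced biphasic current until the cathodic end voltage, minus access voltage, equals −0.6 V against Ag/AgCl. Divide the charge per phase by geometric area. Because the decline is thinly documented, confirm it against each disc's fabrication value under matching conditions. Safety on muscle requires a further polarisation check.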